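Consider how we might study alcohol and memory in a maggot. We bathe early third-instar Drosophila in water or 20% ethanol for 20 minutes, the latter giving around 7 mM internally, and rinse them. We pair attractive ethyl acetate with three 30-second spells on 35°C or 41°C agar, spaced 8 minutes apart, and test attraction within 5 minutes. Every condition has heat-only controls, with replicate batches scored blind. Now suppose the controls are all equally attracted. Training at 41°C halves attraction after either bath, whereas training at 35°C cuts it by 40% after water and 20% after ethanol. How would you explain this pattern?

Equal attraction in the heat-only controls indicates that ethanol-treated larvae can still smell the odour and crawl to it, even after heating. The additional loss of attraction therefore depends on experiencing the odour with the heat, and ethanol halves that loss at 35°C while leaving it unchanged at 41°C.

One possibility is that ethanol dulls heat sensation, making 35°C a weaker punishment while 41°C remains overwhelming. The heat-only controls do not exclude this, since they measure odour attraction. However, water-treated larvae lose only ten percentage points of learning between 41°C and 35°C, so losing another twenty would require a substantial weakening of the stimulus, or a steep threshold just below 35°C. An internal concentration of 7 mM is about 0.03% by weight per volume, far below the levels generally needed for anaesthesia. The 20% bath sounds severe, but it is rinsed off, and the larvae navigate normally afterwards. Numbness large enough to explain the result is therefore unlikely, although comparing escape from 35°C agar would check it directly.

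The lack of an effect at 41°C needs no separate mechanism. The small gain from 40% to 50% with much stronger heat suggests that learning is approaching a ceiling. Three strong punishments can drive even a less efficient learning system to that ceiling, whereas milder punishment leaves room for a deficit to show.

The likeliest explanation is that low-dose ethanol modestly impairs aversive olfactory learning, and that stronger reinforcement masks the impairment. Because testing follows within five minutes, with ethanol probably still present, the result concerns acquisition or very short-term memory and does not separate these from retrieval. If the ceiling explanation is right, reducing training at 41°C to one trial, or enough to give submaximal learning, should bring out an ethanol deficit there too.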